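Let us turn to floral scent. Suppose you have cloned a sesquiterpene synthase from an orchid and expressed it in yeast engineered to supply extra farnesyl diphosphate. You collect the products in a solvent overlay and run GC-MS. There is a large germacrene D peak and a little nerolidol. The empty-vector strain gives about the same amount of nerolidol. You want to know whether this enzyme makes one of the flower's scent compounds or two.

You may be tempted to take one nerolidol peak from the other and answer "one." But the empty vector shows what yeast does when no synthase is drawing on its precursor. Add a busy enzyme, and that background may shrink or disappear. The peak you just cancelled could belong wholly to the orchid enzyme.

So grow a third strain, otherwise identical, with a similarly active synthase known to make no nerolidol. Show the measured amounts for all three, with detection limits and nothing deducted. If nerolidol drops in that third strain, you have no fixed blank.

What can you claim? Call the candidate's mean M and the empty vector's B. Provided the enzyme does not increase host production, its share runs from max(0, M − B) to M, before sampling error. Equal peaks leave the question open. A peak that survives with your candidate but vanishes with the other synthase suggests real activity, which you confirm with purified protein.

Competition here is only a hypothesis, and enzymes may suppress unequally, so don't make the third strain your new blank. Finally, state the precursor pathway, because your profile is conditional on it.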